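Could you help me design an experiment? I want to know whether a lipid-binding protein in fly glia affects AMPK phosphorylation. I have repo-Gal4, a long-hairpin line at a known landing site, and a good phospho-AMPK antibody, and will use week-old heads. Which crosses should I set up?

Your method makes cells manufacture something, and even an irrelevant product can alter a readout, possibly through the burden of making or processing it. In fly clock cells, for instance, quite unrelated overexpressed proteins can all shift day and night activity. Here the product is a hairpin, so comparing only with parental flies could give your protein a role it doesn't have.

In neurons, even non-targeting hairpins can raise head phospho-AMPK about two- to threefold, possibly through RNAi activation. Driver-only controls, undriven controls and second hairpins cannot exclude this. Glia are untested, so build in the check. Cross repo-Gal4 to your line, to a long GFP hairpin matched for site and background, and to two unrelated hairpins. Keep the parental controls to reveal any general rise, but judge your knockdown against the driven GFP hairpin on the same gel.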